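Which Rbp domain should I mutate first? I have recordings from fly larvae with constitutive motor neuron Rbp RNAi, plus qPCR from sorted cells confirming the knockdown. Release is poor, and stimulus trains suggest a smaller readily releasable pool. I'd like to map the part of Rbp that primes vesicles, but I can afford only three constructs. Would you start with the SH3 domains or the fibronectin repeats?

Before ordering either, check that the priming defect belongs to Rbp. Prolonged Rbp RNAi can strip away the priming protein Unc-13A almost as effectively as an unc-13 hairpin, while also reducing cac and Rim. Your target qPCR would miss all of that. Assay those three transcripts in your leftover material against matched controls, then immunostain to verify any reductions. If Unc-13A is low, restore it in the knockdown and design your constructs around whatever defect remains. Its share of the phenotype is still unproven, and without that test you could be mapping what maintains Unc-13A levels.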